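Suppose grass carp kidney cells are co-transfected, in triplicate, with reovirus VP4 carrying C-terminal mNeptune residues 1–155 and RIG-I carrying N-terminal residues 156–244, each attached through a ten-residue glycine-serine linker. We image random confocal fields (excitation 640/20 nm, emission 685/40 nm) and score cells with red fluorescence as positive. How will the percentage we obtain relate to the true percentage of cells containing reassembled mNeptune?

I first wonder whether anything other than reassembled mNeptune would glow in this channel. Neither fragment forms a fluorescent protein alone, and the linkers and plasmid DNA do not absorb red light. Flavins, NADH and phenol red are barely excited near 640 nm. Porphyrins or debris in stressed cells could contribute a little, but they would have to rival the mNeptune signal in many cells to inflate the count. That seems unlikely in cultured kidney cells, and cells given only one fragment would establish the background.

Then I consider what the fragments and flexible linkers do besides reporting binding. At high expression, the halves can associate spontaneously, and once joined they hold their partners together almost irreversibly. That could matter considerably for a claim that VP4 binds RIG-I. However, those cells really do contain reassembled mNeptune, so they are true positives for the quantity being asked about.

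Could I miss real positives? mNeptune absorbs maximally near 600 nm and emits near 650 nm, so these filters use its excitation shoulder and emission tail. They sacrifice brightness but remain workable. The chromophore also needs time and oxygen to mature, and focusing light can bleach it. Culture at the usual 28 °C or so may slow maturation, but it generally helps fragments fold. These losses would dominate only if most positive cells sat near background, whereas plasmid overexpression should put many well above it, especially after a day or two.

I therefore expect the percentage to be a reasonable, somewhat conservative estimate of the true percentage, with weakly expressing or newly complemented cells being missed and few false positives. I would count all cells in transmitted light and take short stacks to capture puncta outside one plane. The figure will include the effect of co-transfection efficiency and will not by itself establish specific binding.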